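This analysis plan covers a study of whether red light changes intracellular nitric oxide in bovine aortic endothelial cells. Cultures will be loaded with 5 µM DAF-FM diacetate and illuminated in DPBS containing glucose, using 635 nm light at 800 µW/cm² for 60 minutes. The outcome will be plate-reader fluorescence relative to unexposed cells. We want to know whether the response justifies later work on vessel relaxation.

The exposure buffer will be chosen by a pilot, because a result in one buffer could reflect its fuel. In hTERT-RPE cells at this dose, the signal rises by around 15% with pyruvate, stays level without substrate and falls with succinate. The unexposed signal is also severalfold lower in the last two buffers. The cause remains open, as do the behavior of endothelial cells and how glucose compares with pyruvate.

1. One plate will carry DPBS with 8 mM sodium pyruvate, DPBS without substrate and DPBS with our intended glucose concentration. Pyruvate will be the default.

2. Every buffer will have replicate exposed wells and replicate foil-covered wells, all loaded alike.

3. Every buffer will also have exposed and covered wells without cells. These will receive free DAF-FM, because the diacetate becomes responsive only after cellular esterases act on it.

4. Fluorescence will be read immediately after exposure and one hour later.

5. For each buffer and time, percent change will be calculated as 100 × (exposed mean − covered mean) / covered mean. Covered wells from one buffer will never serve as controls for another, since a baseline difference could pass for a light effect.

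6. Raw values will be plotted beside the percentages, because a dim baseline magnifies small shifts. An effect will count only if covered replicates agree closely and the raw difference stands clear of their scatter.

7. A similar shift in cell-free wells will prompt an independent NO assay. We will also require that assay before attributing any response to NO itself.

If no buffer gives a rise, we will check dye loading and delivered dose before judging the cells unresponsive. If glucose supports a rise that requires cells, the main study will keep glucose. If only pyruvate does, the study will use pyruvate.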